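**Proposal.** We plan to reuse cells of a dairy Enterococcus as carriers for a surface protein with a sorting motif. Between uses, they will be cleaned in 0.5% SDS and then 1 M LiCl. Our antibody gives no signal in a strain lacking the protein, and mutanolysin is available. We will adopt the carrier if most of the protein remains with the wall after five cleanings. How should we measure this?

**Review.** The obvious worry is a cross-reacting antibody, but the blank deletion strain disposes of that.

More interesting is that the protein will be judged by what it stays with. Such measurements lump together material built into a structure and material clinging to it. A protein can survive both cleaning agents and emerge on wall digestion even without sortase, so this pattern overcalls covalent anchoring.

Your decision, however, depends only on how much remains after five cleanings. A tightly clinging molecule meets that requirement just as a bonded one does, so ordinary fractionation will serve. Take cells before and after the five cycles, digest them with mutanolysin in 0.5 M sucrose with protease inhibitors, and blot equal cell equivalents beside the washes. Report the fraction retained with the wall. No sortase mutant is needed.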